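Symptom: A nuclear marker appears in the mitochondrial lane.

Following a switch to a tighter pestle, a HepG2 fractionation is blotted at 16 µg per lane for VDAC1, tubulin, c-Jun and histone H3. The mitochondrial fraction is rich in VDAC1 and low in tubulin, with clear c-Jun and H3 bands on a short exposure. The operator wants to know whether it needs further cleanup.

A nuclear marker can give a false alarm when it also resides in mitochondria, as c-Jun and Jun-D do in HepG2. Here, however, H3 is plainly present too, so the ordinary reading holds and the fraction contains nuclear material. Resuspend it and repeat the spin at about 720 × g for 7 minutes. Recover the upper 70% of the supernatant and repellet at 10,000 × g for 12 minutes. Homogenize more gently in future. Reblot to confirm that H3 has fallen to a trace or less while remaining strong in the nuclear control.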